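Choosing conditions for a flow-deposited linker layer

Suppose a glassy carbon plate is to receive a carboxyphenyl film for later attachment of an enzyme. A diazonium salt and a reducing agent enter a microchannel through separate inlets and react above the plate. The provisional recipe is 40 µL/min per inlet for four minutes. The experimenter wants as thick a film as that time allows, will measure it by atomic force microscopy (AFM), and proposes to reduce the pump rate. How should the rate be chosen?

Residence time is the channel volume divided by the total flow, so reducing the pump rate does give the mixture longer to react. Film thickness, however, need not rise with residence time. Nitrobenzenediazonium and iodide flowing over graphite illustrate the point. Within several minutes, intermediate flow builds about 2 nm in the middle of the channel, whereas slow and very fast flows each leave a monolayer of about 1 nm. Slowing down can thus halve the film. After an hour, slow flow has nearly closed the gap and gives a continuous layer, while intermediate flow leaves small holes. For that system, one uses intermediate flow and longer runs for thickness, or an hour of slow flow for coverage.

A different salt, surface or channel may favour a different flow, which is found as follows.

First, take the provisional rate, one fifth of it and about four times it. Here these are 40, 8 and 160 µL/min per inlet. The faster setting is essential, as a search that only moves downward cannot reveal that the starting flow is already too slow.

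Second, coat two plates at each rate, with identical solutions, for the intended four minutes. An hour-long test could conceal a difference that matters in a short run.

Third, scratch each film down to bare carbon without gouging the plate, and measure the step by AFM. Always use the same channel position, so that variation from place to place is not mistaken for an effect of flow. Record the area fraction of holes nearby. Do not substitute the Raman D/G ratio, which can remain almost constant while thickness changes.

Finally, compare the differences between flows with the spread between duplicates. Where one flow leads by more than that spread, adopt it and try extending the run if more film is required. Where none does, prepare the enzyme supports at the flow that best combines good coverage with low reagent use.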